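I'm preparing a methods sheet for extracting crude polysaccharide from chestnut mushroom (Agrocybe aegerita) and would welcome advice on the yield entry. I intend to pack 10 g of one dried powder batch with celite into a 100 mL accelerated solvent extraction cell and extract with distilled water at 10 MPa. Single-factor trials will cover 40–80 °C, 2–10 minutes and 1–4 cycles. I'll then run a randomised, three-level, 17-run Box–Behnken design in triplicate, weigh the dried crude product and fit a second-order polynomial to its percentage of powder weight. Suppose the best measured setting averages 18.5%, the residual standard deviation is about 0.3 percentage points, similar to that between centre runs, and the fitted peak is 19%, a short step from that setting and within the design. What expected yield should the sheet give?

I'm choosing between a measured 18.5% and a fitted 19%, so my first question is whether the quadratic could be inventing that peak. Seventeen runs support ten coefficients, and three levels cannot reveal every bend in a response. A plateau with extraction time or cycle number could be drawn as a gentle dome. That would matter if the surface fitted poorly or the optimum lay far from the data.

Here, though, the residual scatter of about 0.3 percentage points is similar to the scatter between centre runs, so I see little sign of shape that the model has failed to capture. The peak is also inside the design and a short step from a setting that actually gave 18.5%. Extraction yield should vary smoothly over such a step. Even if the whole predicted gain were illusory, the entry would be only about half a point high, and the fit suggests a smaller error than that.

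I also wonder about optimism from picking the maximum of a noisy surface. With triplicates, each setting's mean has a standard error of roughly 0.17 points, and the polynomial draws on all the settings together. I would roughly estimate any upward bias at a tenth or two of a point, which disappears on rounding to a whole percentage.

The weighed material will include some protein, minerals and other co-extracted matter, but the entry is explicitly for crude product, so that leaves the number intact provided recovery and drying stay the same.

I would give an expected crude polysaccharide yield of about 19% of dried powder weight, or about 1.9 g per 10 g, for this batch at the fitted optimum. I would list the temperature, time and cycle number, label the figure as model-predicted, and note the best measured mean of 18.5% and run-to-run standard deviation of about 0.3 percentage points.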